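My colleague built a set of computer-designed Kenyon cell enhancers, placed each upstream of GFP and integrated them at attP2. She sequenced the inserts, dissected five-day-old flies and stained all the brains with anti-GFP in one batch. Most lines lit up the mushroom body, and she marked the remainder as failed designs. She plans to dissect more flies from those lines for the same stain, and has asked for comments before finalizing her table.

The failed labels are premature, because nothing yet shows that the dark lines still have normal Kenyon cells. Loss or altered identity of those cells could hide a working enhancer. Using attP2 throughout, checking inserts and staining beside successful lines leave that possibility open, as would more GFP-only dissections.

She should use the next dissection for a double stain with mouse anti-Dachshund and rabbit anti-GFP, using spectrally distinct secondaries. About ten age-matched brains per line will do, with a positive line as the reference. Since Dachshund labels other neurons too, she must find the Kenyon cell clusters anatomically and image their entire depth.

Normal Dachshund without GFP justifies "no detectable activity at five days." If the clusters show neither signal, the entry should read "inconclusive, possible Kenyon cell loss." Dachshund elsewhere in that brain argues that the stain worked, whereas none anywhere calls for restaining. A nuclear stain, second marker and independent transformant would help, since marker loss establishes neither death nor its cause.

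Her table should give brain counts and retain inconclusive lines in the success rate's denominator.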